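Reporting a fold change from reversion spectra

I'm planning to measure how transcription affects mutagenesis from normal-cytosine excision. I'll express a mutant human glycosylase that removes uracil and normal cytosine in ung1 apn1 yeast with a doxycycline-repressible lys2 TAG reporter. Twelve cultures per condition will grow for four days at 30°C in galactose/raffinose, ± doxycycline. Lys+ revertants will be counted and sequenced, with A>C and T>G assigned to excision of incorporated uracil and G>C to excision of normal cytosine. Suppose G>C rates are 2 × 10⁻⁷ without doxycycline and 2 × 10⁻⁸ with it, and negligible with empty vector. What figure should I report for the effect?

Let's imagine our figure proved wrong despite clean controls. Working backwards, G>C arises when the C opposite the TAG guanine is lost and Rev1 inserts C across from the abasic site. That cytosine could have deaminated first and been excised as uracil. Empty vector wouldn't reveal this: without Ung1, the uracil stays and gives TAA, which is still a stop codon.

So could deamination supply enough events? In duplex DNA it runs at very roughly 10⁻¹³ to 10⁻¹² per cytosine per second, giving us about 10⁻⁹ to 10⁻⁸ uracils at this site per generation. Only a small fraction would escape repair and become G>C, so we fall well short of even 2 × 10⁻⁸. Single-stranded DNA deaminates about a hundred times faster, but this cytosine is on the template strand, which is opened only briefly and is largely paired with RNA. Meanwhile, our enzyme can attack the normal cytosine present in every cell. Deamination is unlikely to shift the ratio appreciably.

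We therefore divide 2 × 10⁻⁷ by 2 × 10⁻⁸ and report about a tenfold increase with high transcription in G>C mutagenesis attributable to normal-cytosine excision at this site.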